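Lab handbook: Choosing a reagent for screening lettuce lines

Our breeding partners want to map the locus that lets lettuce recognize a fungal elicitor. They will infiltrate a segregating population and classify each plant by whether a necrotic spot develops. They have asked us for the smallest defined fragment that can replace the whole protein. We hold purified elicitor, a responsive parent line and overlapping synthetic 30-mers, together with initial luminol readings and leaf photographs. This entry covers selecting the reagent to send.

Choose the fragment by testing carrier fusions for necrosis. A free peptide may trigger reactive oxygen species (ROS) without killing, although its sequence kills as a fusion. Sending that peptide could make responsive plants score as nonresponsive and spoil the genetic map.

1. Locate the core in the responsive parent by ROS, which peptides report usefully. Test the 30-mers at 1 µM and negatives at 10 µM. Trim the active overlap and compare half-maximal concentrations (EC50).

2. Express the core, the core with four native residues on either side, and successive truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin. Do not cleave, because the released fragment might not kill.

3. Dilute full-length elicitor across roughly 1 nM to 1.5 µM. Use equimolar fusions well above its EC50, such as 1 µM for an EC50 of a few tens of nanomolar, to avoid underdosing.

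4. Put identically purified MBP and the full-length fusion on each leaf to reveal background damage and responsiveness. Compare free and fused core to test whether format matters. Score days two through five in three independent experiments.

5. Reject a fragment at this dose only when its fusion repeatedly matches MBP while a longer one kills. Check its mass, because gels can miss a lost insert.

6. Establish specificity by alanine scanning, with fusions for necrosis and peptides for ROS. Shared essential residues suggest one epitope. Confirm that inactivating changes remove both responses from the full-length protein.

7. Send the shortest reliably active fusion with its MBP control. State readout, format and dose, since the minimum depends on them.

This precaution rests on one protein family. If the free core kills the parent reliably, peptides are an acceptable choice, but never assume so from the fusion's activity.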